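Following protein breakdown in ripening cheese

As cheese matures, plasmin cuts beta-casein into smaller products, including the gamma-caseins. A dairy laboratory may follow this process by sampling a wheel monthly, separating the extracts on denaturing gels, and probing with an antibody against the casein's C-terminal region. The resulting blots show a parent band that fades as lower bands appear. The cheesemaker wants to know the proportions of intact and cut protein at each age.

Band intensities become proportions only when the signal per molecule is known for every form. An antibody may detect a parent and its fragments with very different efficiencies, even though all contain the complete binding site. A cheese can thus appear more or less degraded than it is, however carefully the lanes are loaded. The effect has only qualitative support from a single unrelated protein, so the following correction must be tested locally.

Begin by treating purified beta-casein with a tenfold series of plasmin concentrations. Keep the digests in which each product is abundant. If you also digest crude extract, titrate the enzyme afresh.

Then make the decisive comparison. Run every digest twice, once for Coomassie staining and once for blotting, preferably with antibodies to both ends and the middle. The stain shows what is present independently of antibody recognition. Look especially for epitope-containing products that stain well but hardly blot.

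Assign the bands by mass spectrometry, comparing their coverage with that of undigested casein. Mobility alone is unreliable. Where a cut site is uncertain, test a recombinant version lacking about six residues around it.

Prepare dilutions over which both readouts are linear. For each resolved form, divide stain intensity by sequence mass to obtain its relative molar amount. Divide the blot intensity for that load by this amount to obtain its response, r. Treat the value as an estimate, since composition affects dye uptake.

Mix reference digest into cheese extract that has already been denatured. Confirm that the responses persist, and dilute until each product disappears. An empty position in a sample means only that the product lies below its own limit.

Finally, convert each sample intensity I to 100 × (I/r)/Σ(I/r), checking that this recovers the stained composition of a fresh digest. The result excludes untracked peptides. Responses that match within error need no correction, whereas a nearly invisible product calls for a different antibody or targeted mass spectrometry. Without calibration, report only how each individual band changes with age.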